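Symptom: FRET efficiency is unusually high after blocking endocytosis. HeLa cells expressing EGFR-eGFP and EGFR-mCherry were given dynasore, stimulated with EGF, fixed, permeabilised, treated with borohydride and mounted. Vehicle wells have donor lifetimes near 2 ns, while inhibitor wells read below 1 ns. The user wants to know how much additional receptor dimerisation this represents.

Most people first recalculate against dynasore-treated donor-only wells. Those wells expose the fault but cannot reliably cancel it. Dynasore has its own short-lived fluorescence, which can survive all these processing steps and spread through the mountant. Its share of the photons differs with each cell's expression and donor quenching. A biexponential fit may simply label it as interacting donor.

**Diagnosis:** Open the unmasked green and red images and look between cells for diffuse signal. Process cell-free, untransfected and donor-only wells with drug or vehicle. Divide the extra counts in treated untransfected cells by total counts in expressing cells. A 15% share at 0.7 ns is enough, by calculation, to fake 10% FRET. Where available, measure acceptor anisotropy with polarised donor excitation. A rise alongside a shorter lifetime suggests immobilised dye.

**Remedy:** Repeat with dominant-negative dynamin or an inhibitor that passes these blanks. Extra washing is unproven, so accept it only if donor-only lifetime returns to the vehicle value. Where drug light dominates, report FRET as unmeasurable.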